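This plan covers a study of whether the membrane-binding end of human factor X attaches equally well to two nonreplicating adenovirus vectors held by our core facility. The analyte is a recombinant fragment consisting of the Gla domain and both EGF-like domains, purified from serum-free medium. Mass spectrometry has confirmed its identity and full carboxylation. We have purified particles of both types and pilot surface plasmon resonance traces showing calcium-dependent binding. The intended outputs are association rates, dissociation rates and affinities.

The fragment will be used without inhibitor treatment. Comparisons across adenovirus types can go wrong when the analyte is plasma-derived factor X, because traces of the protease factor Xa are reported to interfere with certain types only. Those stocks are given 125 µM GGACK for half an hour on ice and then dialyzed. Our construct lacks the protease domain and has never contacted plasma, so it can neither become Xa nor have copurified with it.

The work will proceed as follows.

1. Dialyze the fragment and each vector separately at 4°C into 10 mM HEPES, 150 mM NaCl, 1 mM CaCl₂ and 0.5 mM MgCl₂, pH 7.4, to match their buffers.
2. Determine the fragment's concentration at 280 nm using its own extinction coefficient, since the full-length value does not apply.
3. Supplement fresh dialysis buffer with 0.1% bovine serum albumin and 0.05% polysorbate 20 for use as running buffer.
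4. Choose at least four concentrations spanning each pilot affinity estimate, and schedule one twice.
5. Couple the particles at the lowest workable level within roughly 300–5,000 response units, reserving a reference channel.
6. Inject samples and blanks at 50 µL/min, including one long dissociation if release is slow.
7. Strip bound fragment for two minutes with running buffer in which 3 mM EDTA replaces the divalent cations. Allow one minute for re-equilibration.
8. Correct for reference and blank signals, obtain kon and koff from a global 1:1 fit, and compute KD as koff divided by kon.

Constants will be reported only where repeats agree and the model follows the curves. Poor fits will prompt checks for aggregates and transport limitation. Reproducible differences that pass these criteria will be read as real differences in how the vectors bind this human fragment.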